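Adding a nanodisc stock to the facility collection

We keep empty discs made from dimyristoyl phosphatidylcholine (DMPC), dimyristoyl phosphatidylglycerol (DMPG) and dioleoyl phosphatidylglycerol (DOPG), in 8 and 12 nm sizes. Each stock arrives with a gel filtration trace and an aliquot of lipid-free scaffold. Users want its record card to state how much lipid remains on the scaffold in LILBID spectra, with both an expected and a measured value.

1. Base the expectation on chains first. Dioleoyl PC, PG and phosphatidylserine retain about equally, so adding an allowance for charge or hydrogen bonding gives the wrong ranking. Expect DMPC to stay high, near DOPG, and DMPG to reach a little over half that.
2. Allow a handful fewer dimyristoyl lipids for 8 nm stocks, because smaller scaffolds retain less.
3. Inspect the trace for homogeneity, since poor assembly can pass for weak binding. Scaffold trimers or tetramers in spectra are also suspect.
4. Acquire negative ions from 50 mM ammonium acetate near pH 7. Increase laser energy until monomer adducts resolve, then lock it so that stocks are comparable.
5. Subtract the bare scaffold's full width at half maximum from the lipid-bearing monomer's, both in daltons, and divide by lipid mass. Label this as spread, because a true mean requires the centroid shift divided by lipid mass.
6. Cross-check the adduct peaks and repeat the measurement. Our expectations lack error estimates, and differences of one or two lipids need replicate support.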